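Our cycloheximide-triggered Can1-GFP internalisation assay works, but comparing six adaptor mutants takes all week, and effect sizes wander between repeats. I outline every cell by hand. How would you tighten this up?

Automate the outlining first, since that is probably where your week goes. Segment brightfield images with Cellpose or YeaZ, so that detection does not depend on the GFP rim you are losing. Subtract background, then measure a ring about 0.4 µm wide at the cell edge as a fraction of total cell fluorescence. Check it against a set you outlined by hand, then freeze the settings.

The wandering most likely comes from culture state and timing. Use one batch of medium free of arginine and the weaker Can1 substrates lysine and histidine, if your strains allow it, and grow overnight dilution series so that every strain starts at an OD600 of 0.3 to 0.5. Use ammonium as the nitrogen source, since proline can mask the Bul1/2 requirement, at least in Sigma1278b. Add 50 µg/mL cycloheximide from single-use aliquots, staggered to match the imaging order.

Run all six mutants and wild type together in a concanavalin A coated glass-bottom plate, with vehicle controls and fixed temperature and exposure. Time zero, a point near the wild-type half-time and one late point should suffice. Score 100 to 200 cells per well on three separate days, compare each mutant with that day's wild type, and treat days as your replicates.

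If imaging is still limiting, switch to Can1 tagged with superecliptic pHluorin and use flow cytometry. Its signal is quenched in the vacuole, where ordinary GFP keeps fluorescing.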